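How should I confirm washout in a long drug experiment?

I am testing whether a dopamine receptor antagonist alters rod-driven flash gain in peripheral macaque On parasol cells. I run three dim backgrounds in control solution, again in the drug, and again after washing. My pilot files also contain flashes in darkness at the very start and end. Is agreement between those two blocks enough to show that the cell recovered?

No, because those blocks follow different light histories. In fully dark-adapted retina, a circuit nonlinearity holds down these cells' weak responses. It appears less effective after backgrounds, including ones that bleach almost nothing. Your final dark response could thus be boosted enough to cancel rundown or a residual drug effect. A fully recovered cell could also overshoot.

Judge recovery on a background of about 0.05 isomerizations per rod per second, which relieves the suppression. Start with fresh tissue and complete a dark series at several flash strengths. Then switch on that background, choose a weak flash, and repeat the same pairing after each test background in all three solutions.

Calculate gain as (response − preflash baseline)/flash strength once it has leveled off. Compare control and wash values against their trial-to-trial uncertainty. A shift during the drug may be your effect, but one that outlasts washing means recovery is unconfirmed.

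The size and duration of the history effect are not well established. Run your sequence without drug to see how both measures behave in your hands.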